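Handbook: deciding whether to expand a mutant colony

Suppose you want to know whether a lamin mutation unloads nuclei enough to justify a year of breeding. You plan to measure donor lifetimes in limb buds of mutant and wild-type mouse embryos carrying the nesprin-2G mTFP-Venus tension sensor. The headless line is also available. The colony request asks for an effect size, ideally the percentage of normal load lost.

1. Leave the percentage out. In E9.5 mouse limb bud, this sensor reads shorter than its headless control, although stretching lengthens lifetime. Subtracting the headless value would make normal load negative and the percentage meaningless.
2. Image both constructs identically in each genotype and compare means. Spread is no guide, because a working sensor and its control can vary equally.
3. Confirm that the control localises like the sensor and is steady across your comparison. This supports a sensor difference without establishing zero force.
4. Include donor-only embryos, which define zero FRET.
5. Give both constructs vehicle or 5 µM Y-27632 for 1 h in roller culture, because force dependence needs a perturbation. Expect the wild-type sensor to shorten further, away from the control. Infer tension only if the response is specific to the sensor.
6. Enter the mutant minus wild-type sensor lifetime on the request, in picoseconds, since these comparisons give relative tension. Support expansion if the mutant sensor reads clearly shorter while the headless value holds steady.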